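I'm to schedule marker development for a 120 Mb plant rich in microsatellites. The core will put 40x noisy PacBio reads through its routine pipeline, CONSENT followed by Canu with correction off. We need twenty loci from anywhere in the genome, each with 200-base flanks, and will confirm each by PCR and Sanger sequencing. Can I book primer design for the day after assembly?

One tool's output is replacing another's built-in preparation, and such handovers can lose data that the receiving program won't accept. With this pair, possibly because of residual errors, NGA50 can drop to tens of kilobases and a third of the genome can vanish. For a reference assembly I'd give Canu raw reads.

To upset my schedule, though, that damage would have to deprive me of something I need. Each locus spans about half a kilobase, far shorter than even those contigs. No particular region is required, and two-thirds of this genome will offer far more than twenty candidates. Their sequences get confirmed at the bench anyway.

The assembly may well be poor, and it will still supply the markers. I'll keep the core's pipeline and book primer design for the next day.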